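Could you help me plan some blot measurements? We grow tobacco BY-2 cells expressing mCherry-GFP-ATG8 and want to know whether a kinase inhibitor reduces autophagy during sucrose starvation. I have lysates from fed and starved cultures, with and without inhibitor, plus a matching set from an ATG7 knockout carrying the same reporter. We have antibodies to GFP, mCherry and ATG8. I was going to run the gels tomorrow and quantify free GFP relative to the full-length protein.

Establish which fragment depends on autophagy before choosing a band to score. A tandem reporter can lose ATG8 while its fluorophores stay joined. If yours does, free GFP could read near zero everywhere and conceal an inhibitor effect. This happens in NH4Cl-treated Dictyostelium, but that evidence covers one construct and treatment, and plant vacuoles may well release free GFP.

1. Calculate fragment sizes, including linkers, and keep 20–100 kDa on the membrane.
2. Probe parallel blots. Full-length reporter, near 70 kDa, should react with all three antibodies. Joined mCherry-GFP, near 54 kDa, should react with both fluorophore antibodies but lack ATG8. Free GFP, near 27 kDa, should react only with anti-GFP.
3. Compare starved wild-type and ATG7 knockout cells. A fragment that reports autophagy should weaken in the knockout.
4. If the joined pair passes that test, use background-subtracted anti-GFP signals to calculate fraction cleaved = pair / (pair + full-length).
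5. Add free GFP to both numerator and denominator only if it appears and depends on autophagy. If it is the only such product, use it in place of the pair.

Compare this index between equally starved cultures with and without inhibitor. It is not an absolute degradation rate.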